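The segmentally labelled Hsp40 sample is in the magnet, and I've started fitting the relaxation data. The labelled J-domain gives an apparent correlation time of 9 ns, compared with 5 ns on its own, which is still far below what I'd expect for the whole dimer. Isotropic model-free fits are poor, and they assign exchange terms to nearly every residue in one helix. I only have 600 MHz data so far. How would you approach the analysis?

I'd fit an axially symmetric diffusion tensor before believing those exchange terms. J-domains are elongated, and tethering adds anisotropy. The NH vectors in a helix are nearly parallel, so a helix along the long axis has uniformly raised R2, which isotropic fits mistake for exchange. Your 9 ns is reasonable for a flexibly tethered domain.

Fit R2/R1 against the structure in ROTDIF, TENSOR2 or relax, using resolved residues with NOEs above about 0.65. Don't let automatic filtering discard that helix. If its ratios follow the angle to the tensor axis and the exchange terms vanish, anisotropy is sufficient. If fits stay poor throughout, use extended model-free with a shared nanosecond interdomain motion, or report reduced spectral densities, since one field constrains that model poorly.

Real exchange comes next, particularly for helix II or III, which can contact the G/F region. While the sample is in, record transverse CSA/dipolar cross-correlated relaxation, which is insensitive to exchange. Anisotropy raises it along with R2, whereas exchange raises R2 alone. Also overlay the spectrum with the isolated domain's to look for contacts.

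Then get R1, R2 and NOE at 800 MHz at the same calibrated temperature, where fast exchange terms should grow about 1.8-fold. Flat CPMG profiles alone won't exclude microsecond exchange.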